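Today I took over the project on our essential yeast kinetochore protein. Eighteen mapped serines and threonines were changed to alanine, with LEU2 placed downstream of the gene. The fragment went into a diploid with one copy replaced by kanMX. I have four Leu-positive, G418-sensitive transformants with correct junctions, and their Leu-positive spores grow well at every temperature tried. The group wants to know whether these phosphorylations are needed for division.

So far I know where LEU2 landed, but I do not know how many alanines came with it. The other chromosome carried wild-type sequence that could have erased substitutions by recombination or repair, making the spores look healthier than the intended mutant. I have no reliable frequency for this.

My first job is to sequence the entire gene from genomic DNA of haploids from all four transformants. I will check all eighteen codons, especially the early ones far from LEU2, and watch for mixed peaks suggesting an extra wild-type copy. I will also confirm four viable spores and 2:2 segregation. Any reverted site goes down as untested.

If the losses recur, I will put the full allele and native promoter on a centromeric plasmid, transform the deletion diploid, and recover spores with both kanMX and plasmid. I will reverify the allele and compare against wild type on that vector.

Only then will I check the phosphorylation shift and mitotic timing. My conclusion will cover the confirmed sites under the conditions tested.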